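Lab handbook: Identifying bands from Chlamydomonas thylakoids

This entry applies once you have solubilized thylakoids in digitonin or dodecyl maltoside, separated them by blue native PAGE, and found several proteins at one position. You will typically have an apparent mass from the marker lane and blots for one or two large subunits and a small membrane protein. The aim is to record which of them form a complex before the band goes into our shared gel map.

Do not assign the band by totaling subunit masses. Bound lipid and detergent can make a small membrane monomer look like a dimer or larger. A disordered subunit can also carry its complex far up the gel while its own oligomers occupy the expected position. Step 3 matters most.

1. Write out every candidate, including lone subunits and self-oligomers, because unrelated species can share a position.
2. Load dilutions of each purified component on native and SDS gels. A ladder that reduces to a single band in SDS suggests that the protein associates with itself.
3. Reconstitute candidate complexes, confirm their composition, and keep them chilled to limit dissociation. Run them beside the sample with the same detergent, detergent concentration and lipid content. Alternatively, spike a distinguishable standard into the extract and include an unspiked lane. Treat lone membrane subunits likewise, since their apparent mass can roughly double in extract without any new partner.
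4. Probe the entire lane for each component, and compare extract ladders with purified ones. Reject a membrane candidate for running elsewhere only after matching or spiking, or you may discard the right answer.
5. Examine knockout and complemented strains. A signal that survives the loss of a partner probably does not come from that complex. Quantify expression, because overproduction can generate oligomers.
6. Co-immunoprecipitate from the same strains. Binding should appear and disappear with the proposed band.

Enter proteins as bound only when both migration and binding support it. List the others separately and flag inferred identities, remembering that a cellular complex may hold partners your standard lacks.

These effects are not consistent between laboratories and may be small for your protein. Check by running your standard with and without extract whenever you change detergent or gel system.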